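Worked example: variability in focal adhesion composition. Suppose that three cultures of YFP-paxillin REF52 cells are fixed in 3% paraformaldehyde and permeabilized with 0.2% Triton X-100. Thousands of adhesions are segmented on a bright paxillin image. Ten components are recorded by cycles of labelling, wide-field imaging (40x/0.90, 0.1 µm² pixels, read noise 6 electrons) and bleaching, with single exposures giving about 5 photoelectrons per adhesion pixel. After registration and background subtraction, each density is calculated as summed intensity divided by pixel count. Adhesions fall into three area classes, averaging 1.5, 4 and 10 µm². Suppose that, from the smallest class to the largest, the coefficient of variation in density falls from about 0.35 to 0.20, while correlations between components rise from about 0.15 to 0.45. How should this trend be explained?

Each density is an average over pixels, so its measurement error shrinks as area grows. Whether that matters depends on the photon budget. A signal of 5 photoelectrons has a shot-noise variance of 5, and read noise adds 36, giving a standard deviation of about 6.4 electrons per pixel. Background would add more.

The three classes contain about 15, 40 and 100 pixels. Measurement noise alone therefore gives coefficients of variation of 6.4/(5 × √N), or roughly 0.33, 0.20 and 0.13. Subtracting these in quadrature from the observed values leaves about 0.12 for the smallest adhesions and 0.15 for the largest. The decline has disappeared.

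Noise that is independent between exposures also weakens correlations, in proportion to the share of variance it contributes. Suppose that every class has a true coefficient of variation of 0.15 and a true correlation of 0.8. Real variation would then supply about 17% of the variance in small adhesions and 58% in large ones, giving observed correlations of about 0.14 and 0.46. These closely match the results.

Measuring thousands of adhesions only makes this bias more precise, and the bright paxillin image improves only the outlines. A biological comparison needs much brighter component images, with duplicate exposures to measure the remaining error.

The trend is explained by averaging detection noise over more pixels, and it provides no evidence that composition becomes more tightly controlled as adhesions grow.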